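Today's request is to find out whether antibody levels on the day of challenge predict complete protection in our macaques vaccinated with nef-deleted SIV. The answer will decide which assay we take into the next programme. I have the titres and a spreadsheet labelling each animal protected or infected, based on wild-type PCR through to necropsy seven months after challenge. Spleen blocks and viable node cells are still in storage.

These labels arise from viral genomes detectable at sampling, so "protected" can include animals that were infected and regained control. That mixture could distort my correlation.

Before modelling, I will test node T cells against Nef peptides the vaccine cannot encode and stain spleen for wild-type Nef. Aviraemic animals with either trace reproducibly present become a probable controlled or cleared group, separate from overtly infected and wholly negative animals. Then I can compare titres across all three. These markers are barely validated, so I need vaccine-only controls, and even negative animals have not proved complete protection.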